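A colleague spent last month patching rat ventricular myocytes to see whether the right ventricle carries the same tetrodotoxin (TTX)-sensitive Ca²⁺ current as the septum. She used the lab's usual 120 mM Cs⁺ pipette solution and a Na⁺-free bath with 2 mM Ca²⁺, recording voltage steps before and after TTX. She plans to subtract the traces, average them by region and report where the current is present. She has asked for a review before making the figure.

A figure made from these recordings would understate the Ca²⁺ current and could label a region as lacking it when it is there. Cs⁺ slightly permeates Na⁺ channels, and with so much Cs⁺ inside and so little Ca²⁺ outside, its efflux can exceed Ca²⁺ influx. TTX blocks both, so:

I(control) − I(in TTX) = inward Ca²⁺ current + outward Cs⁺ current.

The essential revision is to record both regions again with impermeant N-methyl-D-glucamine (NMDG⁺) in the pipette.

1. Prepare 150 mM NMDG, 4 mM Mg-ATP and 5 mM EGTA. Bring it to pH 7.3 with HCl, expecting to need nearly equimolar acid, and correct overshoot with Tris base. Keep Cs⁺, K⁺ and Na⁺ out of every salt and titrant. Measure osmolality and set it slightly below the bath's.
2. Make the bath from 150 mM NMDG, 2 mM CaCl₂, 1 mM MgCl₂, 10 mM HEPES and 10 mM glucose, adjusted to pH 7.4 with HCl.
3. Hold at −100 mV and step from −90 to −25 mV in 5 mV increments to limit L-type overlap.
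4. Repeat in at least 10 µM TTX, subtract, and divide by capacitance.
5. Examine each cell before averaging, because opposing currents cancel. If the difference current is outward or reverses at a negative potential, allow longer dialysis and check for drift.
6. Confirm that the inward current disappears when holding at −50 mV but resists 100 µM Ni²⁺ and 1 µM verapamil.
7. Compare whole current–voltage curves obtained with identical solutions.

The evidence for unmasking comes from small samples of mouse cells at room temperature, so she should check it in rat by setting her Cs⁺ curves beside the new ones. Her existing data describe net current, and cannot alone establish either an absent Ca²⁺ current or a different channel composition.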